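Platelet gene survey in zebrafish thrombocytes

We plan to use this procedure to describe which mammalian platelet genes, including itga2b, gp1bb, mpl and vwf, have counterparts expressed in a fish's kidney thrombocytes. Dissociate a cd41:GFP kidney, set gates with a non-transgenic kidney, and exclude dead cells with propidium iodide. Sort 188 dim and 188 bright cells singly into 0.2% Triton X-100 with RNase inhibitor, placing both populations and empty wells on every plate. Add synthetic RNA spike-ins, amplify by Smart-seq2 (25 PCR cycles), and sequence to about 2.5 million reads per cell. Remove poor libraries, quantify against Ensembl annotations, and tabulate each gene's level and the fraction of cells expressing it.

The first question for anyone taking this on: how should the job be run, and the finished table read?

Smart-seq2 copies polyadenylated RNA from its 3′ end and captures only a fraction of each cell's molecules, so scarce transcripts give scattered zeros. Could vwf, with its long message, appear silent throughout? Length reduces recovery, but partial cDNAs still yield countable reads, and the survey samples many cells deeply. Even detection in only one cell in ten would give roughly 19 positives among 188. Capture losses can lower its apparent level, but are unlikely to hide substantial, widespread expression.

Run the job as planned. Match the mammalian genes to their Ensembl zebrafish orthologues, including duplicates, use the empty wells and spike-ins to reject poor libraries, and tabulate dim and bright cells separately.

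Read consistent signal above the empty wells as expression in this fish's kidney thrombocyte lineage, with itga2b as the expected positive. The fraction of cells detected is a lower bound on the fraction expressing, and levels compare best for the same gene between populations. Record any gene missing throughout, including vwf, as not detected, meaning little or no expression in these cells.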